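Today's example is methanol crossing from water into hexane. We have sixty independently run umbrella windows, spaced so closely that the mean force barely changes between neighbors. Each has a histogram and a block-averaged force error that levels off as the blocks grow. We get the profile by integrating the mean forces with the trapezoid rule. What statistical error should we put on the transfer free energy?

You may remember that sampling variances can be too small to serve as noise when a Gaussian process learns its kernel. There, the noise must also cover model mismatch, or the length scale can collapse. But look at how we got this curve. We took a weighted sum, with no kernel and no length scale to learn.

So propagate the block errors as usual. Multiply each standard error by its trapezoid weight, square, add, and take the square root. Check the discretization separately by integrating again with every second window.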